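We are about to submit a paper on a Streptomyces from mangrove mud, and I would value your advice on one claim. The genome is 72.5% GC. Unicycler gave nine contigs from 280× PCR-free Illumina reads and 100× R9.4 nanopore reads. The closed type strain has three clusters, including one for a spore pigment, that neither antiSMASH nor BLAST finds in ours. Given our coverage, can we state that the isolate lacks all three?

Please hold that claim until you have assembled the nanopore reads by themselves. Unicycler starts from an Illumina graph and mainly uses long reads to untangle it. At your GC content, whole clusters can be left out, and neither deep PCR-free coverage nor a low contig count rules this out. More than a tenth of the genome could be missing from what you searched.

1. Run Canu on the long reads alone. This step matters most. Repeat it with subsamples to see whether length and contiguity plateau, since high-GC assemblies may keep improving to around 70×.
2. Polish with your Illumina reads in Pilon. R9.4 indels can conceal real clusters and create false calls, whereas R10.4 data at about 40× or more would gain little. Distrust frameshifts wherever short reads fail to map uniquely.
3. Calculate (Canu length − Unicycler length) / Unicycler length, and align the assemblies, discounting contaminants and duplicated contig ends. Extra regions with normal nanopore depth and scant Illumina depth point to library bias.
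4. Annotate both, because either may miss a call. Pair clusters by nucleotide alignment, since frameshifts obscure protein matches. Flag split clusters and those at contig ends before counting. Keep the hybrid, which may hold a small plasmid that Canu dropped.
5. Map the raw nanopore reads to the type strain. Coverage across a whole cluster indicates presence. A lack of cluster-specific coverage, ideally with reads linking the flanks, supports absence.
6. Use "absent" only where the Canu assembly and raw reads both support it. For unresolved clusters, write "not detected in this assembly" and name the method.

The evidence above 70% GC is thin, and labs report mixed outcomes, including almost complete hybrids at 30–68%. Steps 3–5 will show whether your strain is affected.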